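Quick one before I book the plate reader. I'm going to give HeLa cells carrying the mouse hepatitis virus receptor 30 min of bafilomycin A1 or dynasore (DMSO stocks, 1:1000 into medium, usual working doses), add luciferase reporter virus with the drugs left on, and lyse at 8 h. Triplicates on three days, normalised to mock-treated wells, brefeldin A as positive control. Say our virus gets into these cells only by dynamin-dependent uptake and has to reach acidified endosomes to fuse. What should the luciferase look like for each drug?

Your readout needs the virus to enter, replicate and express luciferase, so blocking either required entry step should lower it. Dynasore should hold virus at the surface, while bafilomycin should allow uptake but prevent the acidification needed for fusion. Both act well within 30 minutes, and leaving them on matters, particularly because dynasore washes out quickly.

The solvent could in principle disturb the cells or the viral envelope and pass for a drug effect. However, 1:1000 gives only 0.1% DMSO, which HeLa cells and enveloped viruses generally tolerate well over 8 hours. It would have to remove most of the signal to mimic an entry block, and that is very unlikely at this dose. Putting the same DMSO in your mock wells accounts for any small effect.

A more practical concern is that dynasore binds serum proteins and loses potency. In 10% serum, that can be enough to make the block partial. Use serum-free or low-serum medium across all conditions, or confirm that your dose stops transferrin uptake in your medium. This affects how deep the drop is, but gives no reason to expect a different direction.

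So go ahead and book the reader, and expect both drugs to bring luciferase well below mock. As rough estimates, bafilomycin should leave a few percent to 10% of the signal, and dynasore perhaps 10 to 30%, or more if serum blunts it. Brefeldin A should also give a low signal, because it disrupts the membrane traffic that coronavirus replication needs, so it shows that the assay detects inhibition without being a specific entry control. A larger residual with dynasore would most likely reflect incomplete inhibition and would not by itself imply a second entry route.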